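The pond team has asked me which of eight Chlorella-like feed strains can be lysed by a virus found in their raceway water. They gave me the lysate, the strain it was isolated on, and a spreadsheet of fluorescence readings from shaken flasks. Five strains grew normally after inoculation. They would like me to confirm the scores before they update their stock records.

I can't sign off those five from flasks alone. Algae that look untouched in liquid sometimes clear in soft agarose, and less often the opposite occurs. That is established for Ostreococcus, but I don't know its extent here. Running all eight both ways will show me.

I'll keep lysate, starter cultures, lighting and temperature common to both arms. For lawns, I'll try exponential cells in 0.15% agarose, apply two 3 µl spots and grade them a week later. Flasks will get roughly 10^6 cells and 10^7 particles per ml, and I'll plot fluorescence as a fraction of control for fifteen days. Any strain that fails to make a lawn gets several liquid doses and a liquid-only verdict.

Where the arms conflict, I'll dilute the lysate serially and seek distinct plaques, because clearing alone doesn't prove replication. I'll also calculate ln(final/initial particle concentration) throughout, checking gains by titration on the isolation host against a cell-free control.

The records will list plate lysis, flask lysis and production individually. Even two negatives will earn only "no detected lysis".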